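An enzymologist would naturally assume that the buffer for a standard RNA-making enzyme will serve for its newly found relatives. Yet that buffer is mildly alkaline, and some relatives peak sharply in mild acid, so useful enzymes get rejected.

A modeller may likewise scale all electrical charges by one customary factor when comparing magnesium and calcium binding. Calcium can then bind too weakly, probably because it retains more charge when bound. Both workers mistake a poorly fitting setting for a poor performer.

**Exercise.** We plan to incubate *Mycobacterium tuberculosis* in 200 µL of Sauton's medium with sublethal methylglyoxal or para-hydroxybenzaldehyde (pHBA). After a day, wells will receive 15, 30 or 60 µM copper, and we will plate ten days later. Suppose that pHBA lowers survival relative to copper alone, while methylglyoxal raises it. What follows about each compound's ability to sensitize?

**Solution.** One value is again imposed on unlike candidates, and may misrepresent one of them. The day's wait stands where the pH and scaling factor stood. We could call pHBA a sensitizer, but would be wrong to deny that methylglyoxal is one.

Neither analogy predicts the particular behaviour here. Methylglyoxal protects when added before copper but sensitizes when added with it, and pHBA appears to do the reverse. Run each aldehyde both 24 hours ahead and simultaneously, with time-matched controls. For each schedule and dose, calculate log10(combination/aldehyde only) − log10(copper only/untreated). Negative values mean sensitization, and should appear for early pHBA and simultaneous methylglyoxal.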